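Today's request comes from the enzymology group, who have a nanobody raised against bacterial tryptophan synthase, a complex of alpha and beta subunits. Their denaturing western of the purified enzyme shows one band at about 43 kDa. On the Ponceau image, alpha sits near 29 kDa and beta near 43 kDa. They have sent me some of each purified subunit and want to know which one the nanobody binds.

Could this band need both subunits? That becomes a worry when partners land on the same patch of membrane, as H2A and H2B can, and may reassemble as the SDS comes off. Here they sit about 14 kDa apart in clearly separate bands, so alpha is not there to help beta form an epitope. The ordinary reading holds, and beta is the expected target. I'll run alpha and beta in their own lanes beside the whole enzyme, check the transfer and probe. Signal from beta alone will complete the assignment.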